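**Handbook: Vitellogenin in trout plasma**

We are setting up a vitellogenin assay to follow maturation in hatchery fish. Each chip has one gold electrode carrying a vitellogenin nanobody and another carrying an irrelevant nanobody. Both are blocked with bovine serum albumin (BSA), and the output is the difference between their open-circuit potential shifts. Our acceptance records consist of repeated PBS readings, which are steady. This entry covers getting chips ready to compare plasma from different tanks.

The acceptance records contain only protein-free readings, whereas plasma is rich in protein. A BSA-blocked control can rise in potential after touching proteins, even ones that wash off. Subtracting that rise inflates a downward binding signal or conceals an upward one. Real signals may be only around ten millivolts, so a few millivolts matter.

1. Challenge spare controls with vitellogenin across the working range and with vitellogenin-free plasma. If they stay within blank variability, omit step 3, because there is nothing to suppress.
2. Couple nanobodies in buffer containing 0.1% BSA. Wash with that buffer and then 1× PBS to remove loose material.
3. **Keep every sensing and control electrode overnight at 4 °C in 10 nM lysozyme (about 0.14 µg/mL) in 1× PBS.** This is the step that can quiet the control while sparing binding.
4. Wash with 1× PBS and give the chip 15 minutes in blank sample buffer at room temperature, so that the baseline follows a mock sample.
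5. Rinse and take the baseline in 0.001× PBS, where there is less charge screening.
6. Apply each sample for 15 minutes at physiological ionic strength, then rinse and read as before to keep readings comparable.
7. Repeat the challenge on treated and untreated spares. Plot electrodes individually, since a difference conceals which one moved. Treated controls should remain within blank scatter.
8. Verify that sensing electrodes still respond to vitellogenin, and try unrelated proteins on them, because different nanobody coatings can move in opposite directions.
9. Place the detection threshold three standard deviations beyond the mean of protein-exposed controls, in the binding direction, so that it reflects realistic background.

Support for this recipe is narrow, its mechanism is unknown, and real samples may still move a control. Lysozyme is positively charged and may associate with acidic analytes. If it interferes, screen other dilute protein blockers using steps 7 and 8.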